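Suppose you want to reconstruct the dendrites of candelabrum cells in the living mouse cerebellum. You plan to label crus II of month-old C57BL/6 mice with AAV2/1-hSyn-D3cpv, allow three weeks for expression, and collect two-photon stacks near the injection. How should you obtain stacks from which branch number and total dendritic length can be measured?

Collect them on days 3–4. Nearby interneurons stay usable only until about day 6. Their axons then bleb and cells die, so late tracings risk describing damaged survivors. This damage has been seen but not counted, and candelabrum cells' own timing is uncertain. To roughly double the time, give 15% D-mannitol in PBS (30 mL/kg, intraperitoneally) 15 minutes before the virus, and mount the window 24 hours later. Take stacks in pilot mice every 2–3 days from day 3, and finish your reconstruction imaging 2–3 days before blebs appear.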